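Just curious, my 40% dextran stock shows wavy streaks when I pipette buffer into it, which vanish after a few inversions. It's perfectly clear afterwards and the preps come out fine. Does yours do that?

Those streaks are completely normal for 40% dextran. They're called schlieren, and they appear because the stock has a higher refractive index than the buffer, so light bends where the two meet, just as when you stir syrup into water. The stock is viscous enough that they linger until you invert it.

They also make a handy mixing indicator. Once you can hold the tube up to the light and see no ripples, it's ready to use, so carry on as you are.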